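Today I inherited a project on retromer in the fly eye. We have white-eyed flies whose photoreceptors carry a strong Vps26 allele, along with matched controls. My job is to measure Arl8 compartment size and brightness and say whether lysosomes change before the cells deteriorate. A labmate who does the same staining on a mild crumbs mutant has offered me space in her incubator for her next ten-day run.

This is a strong allele of a different gene, so her exposure may destroy the cells I need intact. Her mild crumbs flies tolerate ten days of 12-hour light at 2,100–2,500 lux with dark nights, and dimming risks hiding their light-dependent defect. Strong Vps26 mutants can be damaged within several days at lower brightness, even with dark nights. I could end up measuring the consequences of degeneration.

I cannot simply assume dim light will work either. Some endolysosomal defects show in room light, but normal Arl8 rows appear reliably only with bright days. Her settings come from one allele in one laboratory, so I need my own calibration.

1. I will pilot several intensities, measured at the vials, using 12-hour days, dark nights, 25°C and food with carotenoids. I will sample daily from the first day.
2. I will check rhabdomeres with phalloidin and shorten or dim any exposure that damages them. This decides which conditions are usable.
3. I will look for Arl8 rows near the rhabdomere bases in controls. If rows and clusters are both scarce, I will suspect underexposure and distrust a negative result. Many large clusters would suggest overexposure or stray night light.
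4. At the chosen setting, I will dissect both genotypes about six hours into the day and process them together.
5. Using phalloidin, I will outline lengthwise ommatidia in slices at least 1 µm apart, then detect Arl8 spots at least five standard deviations above each outline's mean.
6. I will divide each stack's average size and intensity by the same experiment's control mean, treating stacks from one retina as a single replicate.
7. I will use dark-kept or carotenoid-deprived siblings to test what any difference depends on.

A change in intact cells would precede degeneration, though it would not necessarily cause it.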